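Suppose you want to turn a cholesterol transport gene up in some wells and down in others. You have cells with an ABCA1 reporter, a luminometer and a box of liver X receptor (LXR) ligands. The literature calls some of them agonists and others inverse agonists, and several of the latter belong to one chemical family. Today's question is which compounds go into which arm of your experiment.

You will be tempted to sort by name. But close analogues can favour different receptor-coregulator complexes and push one promoter in opposite directions. BE1218, GSK2033 and SR9238 have all been called inverse agonists, yet in astrocytoma cells the first partially activates an ABCA1 reporter and the others suppress it. That evidence is narrow and conflicts with earlier reports on BE1218, so measure for yourself.

Run concentration-response curves in your own cells and medium, with vehicle and T0901317, starting at or below 1 µM. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and keep the sign. A plateau near 100 means full agonism, a lower positive plateau means partial agonism, and a negative value means suppression. Fill your arms using the value at your working concentration, leaving differences within replicate error unranked.

For support, measure recruitment of the coactivator SRC1 to LXRβ by TR-FRET. Full recruitment can accompany partial induction, so take efficacy from the cells. Finally, check endogenous ABCA1 transcripts and viability before you commit.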